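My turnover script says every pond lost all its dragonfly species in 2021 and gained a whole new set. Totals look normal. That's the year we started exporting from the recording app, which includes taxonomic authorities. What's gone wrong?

Almost certainly the names have stopped matching. Your script treats "Aeshna cyanea" and "Aeshna cyanea (Müller, 1764)" as different species, so everything appears to leave and be replaced while the totals stay the same. To confirm it, list the unique names from 2020 and 2021 and sort them together. You should see each species twice, and turnover between later years should look normal.

If the export has a separate column for the name without its authority, use that. Otherwise, make a lookup table linking every distinct name in the whole dataset to one accepted name, and join it to the records before calculating turnover, keeping the original column untouched. A dragonfly list is short enough to check by eye. In R, name_backbone_checklist() in the rgbif package will draft the matches for you, though you should review any that are fuzzy or match only to genus.

Keeping just the first two words is a quick alternative, but it turns genus-only records such as "Sympetrum Newman, 1833" into false species and mangles records like "Lestes sponsa/dryas". Deleting the text in brackets won't be enough either, because many authorities have none, as in "Anax imperator Leach, 1815".

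After cleaning, list the names that occur only before 2021 or only from 2021 onwards. If they look identical, check for trailing or non-breaking spaces and differences in capitals. Others may be synonyms, such as Lestes viridis and Chalcolestes viridis, or subspecies that need merging into their species. If turnover is still complete, check whether the app also changed the pond names or codes.

Then rerun the whole series, summing any counts that now share a species, pond and visit. The change from 2020 to 2021 should fall into line with the other years. It is worth making the script stop whenever it meets a name missing from the lookup, so the app's next taxonomy update can't quietly do the same thing.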